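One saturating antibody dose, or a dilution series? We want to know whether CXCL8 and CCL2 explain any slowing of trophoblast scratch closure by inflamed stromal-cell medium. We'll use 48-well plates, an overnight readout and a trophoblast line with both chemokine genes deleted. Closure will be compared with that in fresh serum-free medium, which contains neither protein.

Best answer: Take the single dose. Your design resembles one in which a blocker can overshoot, by taking a signal below the level that sustains the reference cells. Ordinary trophoblasts in control conditioned medium probably rely on some CXCL8 and CCL2, even though an excess slows them. Saturating antibody can leave them slow and mask a rescue, which is why those experiments call for a series in both media.

Overshooting requires a reference level above zero. Your reference medium supplies neither chemokine and your cells can't make them, so complete neutralization reproduces the reference condition for these two factors.

Add both antibodies at saturation, include isotype matched for total IgG, and see whether closure returns towards the fresh-medium value.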